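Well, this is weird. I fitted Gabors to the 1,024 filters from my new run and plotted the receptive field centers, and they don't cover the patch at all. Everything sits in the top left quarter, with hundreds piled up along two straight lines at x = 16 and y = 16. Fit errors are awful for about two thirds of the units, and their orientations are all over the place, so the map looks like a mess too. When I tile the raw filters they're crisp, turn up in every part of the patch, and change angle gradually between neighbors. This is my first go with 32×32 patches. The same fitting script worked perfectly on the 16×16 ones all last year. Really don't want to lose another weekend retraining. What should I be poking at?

Your fitting script almost certainly still assumes 16×16 patches, most likely in the upper bounds on the center coordinates. You shouldn't need to retrain, since the crisp, smoothly changing raw filters show that the model is fine.

With centers capped at 16, any filter outside the top left quarter gets pushed against the limit, producing your two lines. The optimizer then distorts the other parameters to compensate, which scrambles the orientations. About three quarters of the filters should lie outside that region, close to your failure rate.

Search the script and its helpers for 16, 15, 8 and 256, and check these in order:

- The center bounds should span the whole patch. Derive them from the filter's shape, with a pixel or two of slack for filters at the edges.
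- The starting guesses may still sit at (8, 8) or cover only the old range. Start each center at the peak of the smoothed squared weights, and take orientation and frequency from the Fourier peak.
- Limits on envelope width and wavelength may also be too tight. If they were chosen for the old patches, double the upper limits.
- The coordinate grid should be 32×32, with no leftover cropping before the fit or clipping afterward.

Before refitting everything, try one clean filter from the bottom right and view the original, fit and residual side by side. If the center moves past 16 and the error collapses, run all 1,024, including those that looked fine. Give stubborn units five to ten starts with different phases. A few blobby or edge-truncated filters may still fit poorly.

If you need the map today, use the Fourier peak orientations directly, zero-padding to 128×128 and remembering that the stripes run perpendicular to the frequency vector. It's also worth adding a warning whenever a fitted parameter lands on a bound, which will catch this next time you change patch size.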